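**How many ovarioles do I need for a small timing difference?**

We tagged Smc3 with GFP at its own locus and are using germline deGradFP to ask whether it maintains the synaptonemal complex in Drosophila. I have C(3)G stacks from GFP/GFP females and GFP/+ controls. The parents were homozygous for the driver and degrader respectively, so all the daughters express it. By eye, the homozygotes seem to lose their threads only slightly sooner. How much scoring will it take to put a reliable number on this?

About 30 ovarioles per genotype is reasonable, but your choice of baseline matters more than your sample size. The gap may look small because both groups are losing the complex early.

In GFP/+ oocytes, tagged Smc3 becomes part of the chromosome axis before the degrader attacks it. Removing installed subunits can weaken a structure even when a single gene copy could have built a sound one. For cohesin, plan on heterozygotes showing something like half the full effect. Extra scoring cannot recover what that baseline hides.

First, set up a parallel cross without the degrader, or make the degrader heterozygous in the parent. Collect GFP/GFP and GFP/+ daughters that lack it. These are your negative controls, because none of their Smc3 is destroyed. Induced GFP/GFP females remain your full-loss group, and your existing GFP/+ stacks become a partial-loss group.

Next, express the degrader in untagged flies to look for toxicity, and examine uninduced null/+ flies for a dosage effect. Both should resemble the negative controls. Also make sure that threads form properly before degradation begins.

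For scoring, use chamber size at the equatorial plane to assign stages. The endpoint is diffuse nuclear C(3)G with just spots remaining on chromatin, as the centromeres hold on to some. Run a Mann-Whitney test between each induced group and its degrader-free counterpart.

Finally, confirm the result by TEV cleavage, using two different cut positions. If heterozygotes are affected under both removal methods, toxic cleavage products are an unlikely explanation.

Don't simply double your current difference. The rough figure of one half comes from tubulin-driven Rad21 transgenes, experience in other labs is mixed, and an endogenous tag may supply a different share of the protein. Measure the GFP/+ shift directly in your own line.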